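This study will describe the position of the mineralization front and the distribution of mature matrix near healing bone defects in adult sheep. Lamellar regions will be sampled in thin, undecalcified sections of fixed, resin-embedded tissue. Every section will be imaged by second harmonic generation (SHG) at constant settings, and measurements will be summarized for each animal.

Tissue labels will be checked before measurement. Deep osteoid displaces the SHG boundary outward by around 8 µm and, although sparsely fibrillar, can be brighter than bone.

A few SHG sections will therefore also undergo calcium mapping. Each pair of images will come from one section and be registered on internal landmarks. We will record whether SHG crosses the mineral edge and calculate R, the background-subtracted osteoid intensity divided by the background-subtracted bone intensity. Sampled patches will be unsaturated, matched in lamellar orientation and clear of the approximately 10 µm mineral transition.

If R exceeds one, we will expect brighter osteoid in this material. Otherwise we will drop that expectation, but the boundary check will still govern labeling.

Where the two edges coincide and no unmineralized collagen covers the bone, the front will be traced from SHG. If SHG extends farther, our first choice will be to map each analyzed section and take both the front and the tissue labels from calcium, at any value of R.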